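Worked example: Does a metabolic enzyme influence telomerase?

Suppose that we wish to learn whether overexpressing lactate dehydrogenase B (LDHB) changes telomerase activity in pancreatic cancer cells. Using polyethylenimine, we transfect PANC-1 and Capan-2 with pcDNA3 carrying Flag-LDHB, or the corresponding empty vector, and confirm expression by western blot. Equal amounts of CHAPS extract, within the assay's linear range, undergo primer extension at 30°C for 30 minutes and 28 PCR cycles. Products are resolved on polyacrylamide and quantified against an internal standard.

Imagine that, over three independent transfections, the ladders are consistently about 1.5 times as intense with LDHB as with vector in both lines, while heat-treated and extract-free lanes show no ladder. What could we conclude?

Let's follow a cell through the experiment. In the first hours it takes up polyethylenimine and DNA, which stresses its membranes and endosomes. That could shift telomerase, but the vector cell gets the same treatment. To explain our result, the stress would have to differ consistently between plasmids in both lines, which is unlikely with matched DNA and reagent doses.

Over the next day or so, our cell accumulates LDHB, which joins the tetramers interconverting pyruvate and lactate. Some neighbours receive no plasmid, so we measure an average that probably understates the change in expressing cells.

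Then we lyse it in cold CHAPS. Its metabolites disperse, but assembled telomerase survives the wait on ice and spends 30 minutes at 30°C extending our primer. What carries over is the amount of active enzyme, including any stable modifications. Once PCR heats the tube, telomerase is inactivated and only its products matter.

Could the extra LDHB travelling with it brighten the ladder artificially? Its substrates and cofactor are now heavily diluted, and a general change in amplification would also affect our internal standard, so a 50% boost by that route is implausible. We are in the linear range, and the blank lanes argue against contamination and primer artefacts.

We can conclude that LDHB overexpression raises extractable telomerase activity per unit protein by about half in both lines under these conditions. Whether it acts directly, requires its catalytic activity or lengthens telomeres remains open.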